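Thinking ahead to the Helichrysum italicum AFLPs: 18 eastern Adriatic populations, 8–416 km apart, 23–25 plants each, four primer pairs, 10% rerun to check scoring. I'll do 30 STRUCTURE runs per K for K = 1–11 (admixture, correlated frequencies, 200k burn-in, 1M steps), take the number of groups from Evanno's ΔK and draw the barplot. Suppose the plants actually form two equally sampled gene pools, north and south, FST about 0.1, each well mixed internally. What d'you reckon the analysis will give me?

I'll start with how much signal there is. Eighteen populations of 23–25 plants gives about 430 individuals, or roughly 215 per gene pool. Four AFLP primer pairs would typically yield a few hundred polymorphic bands, as a rough estimate. Dominant markers carry less information each than codominant ones, but at an FST of about 0.1 that many should separate the pools comfortably, provided they're coded as dominant with the recessive alleles option. Modest scoring error would only blur the assignments slightly.

My main hesitation is that ΔK tends to favour two. It measures the bend in the likelihood curve, so a big gain from K = 1 to K = 2 can overshadow finer structure, and it can't evaluate K = 1 at all. For that to mislead me here, though, there would have to be either no real division or further groups within north and south. The scenario has a real division and well-mixed pools. The poor likelihood at K = 1 therefore reflects exactly the split I want to detect, and extra clusters have nothing substantial to explain.

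I also wonder about isolation by distance over 416 km, since STRUCTURE can chop a gradient into apparent groups. That would matter for a cline, but two internally mixed pools don't form one. Equal sampling helps too, and the run lengths should be ample for such a simple problem.

So I expect a sharp ΔK peak at K = 2, and it will be the right answer. Mean log probability should jump from one to two clusters, then level off or decline, with more scatter among runs at higher K. The 30 runs at K = 2 should agree closely once labels are aligned. The barplot should show a northern and a southern block, with most plants assigned at roughly 0.9 or above to their own pool and small slivers of the other colour that mostly reflect estimation noise.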